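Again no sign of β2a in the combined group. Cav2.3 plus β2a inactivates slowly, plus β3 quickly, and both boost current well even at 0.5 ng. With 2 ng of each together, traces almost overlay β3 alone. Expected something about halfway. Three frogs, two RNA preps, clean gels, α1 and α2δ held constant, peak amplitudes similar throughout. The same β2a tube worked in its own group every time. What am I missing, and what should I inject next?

β3 is probably outcompeting β2a. Each channel has one high-affinity β site, and since 0.5 ng already works well, 2 ng of either is probably saturating. Occupancy then depends on relative protein level and affinity, which equal RNA doesn't match.

Keep α1 and α2δ unchanged, hold β2a at 2 ng, and add 0, 0.05, 0.2, 0.5 or 2 ng β3, with a β3-only control. Record on the same day using pulses of a few seconds, and fit each trace as a weighted sum of the two pure waveforms. Expect fast and slow components trading amplitude.

If the slow component stays absent at low β3, blot for β2a alone and in the mixture. If it falls in the mixture, reduce total RNA or inject β2a a day earlier.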